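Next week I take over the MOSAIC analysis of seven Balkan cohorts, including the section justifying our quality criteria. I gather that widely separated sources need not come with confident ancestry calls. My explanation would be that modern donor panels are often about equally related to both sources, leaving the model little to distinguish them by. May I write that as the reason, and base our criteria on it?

I can offer it only as a possibility. Source Fst does fail to predict expected accuracy in real human fits, but the cause remains unsettled. Rst predicts it modestly, yet low values could reflect badly fitted, blurred sources as well as equidistant panels.

My criteria can stand without the mechanism. For each panel, I will square the difference between its Fst values to the two sources and divide by their mean, then average over panels to get Rst. I will write "may explain" and judge each cohort on Rst alongside MOSAIC's expected r².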